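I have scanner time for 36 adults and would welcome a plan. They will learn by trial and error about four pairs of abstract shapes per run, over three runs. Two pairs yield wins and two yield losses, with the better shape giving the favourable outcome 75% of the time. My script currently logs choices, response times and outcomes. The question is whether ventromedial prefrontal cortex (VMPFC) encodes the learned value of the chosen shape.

Your most important change is to add a confidence rating to every trial. Confidence climbs with chosen value (Qc) and also correlates with VMPFC activity, so Qc alone can take credit for it. Your logs cannot substitute, since people tend to feel surer about wins than losses even at equal accuracy.

1. Display the shapes for 1.5–3.5 seconds, then reveal the button mapping after a jittered delay to separate evaluation from movement.
2. Between choice and feedback, ask how likely it is that the better shape was chosen, from 50% to 100%. Randomise and log the cursor's start.
3. Reward honesty on randomly selected trials. Draw r between 50% and 100%. If the rating is at least r, pay a bonus for a correct choice. Otherwise, pay with probability r.
4. Compare basic Q-learning with models using context-relative outcomes and separate learning rates for confirming and disconfirming feedback. Check that the winner reproduces the learning curves, because poor values unfairly favour confidence.
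5. Model cue, response, rating and feedback, modulating the last three by response side, cursor displacement and prediction error, respectively.
6. Establish the conventional effect by modulating the cue with Qc, unchosen value (Qu) and any context value.
7. Fit the decisive model, with Qc and confidence on one cue regressor pooled across conditions and serial orthogonalisation disabled. Z-score both within participant and run to make their coefficients comparable. Standardising within conditions would erase the win–loss difference.
8. In an independent VMPFC mask, test both coefficients against zero and compare them with a paired t-test.
9. Inspect the predictors' correlation, refit with separate cue regressors per condition, and test whether activity follows |Qc − Qu| and the previous rating, which both predict confidence.

Claim value coding beyond confidence only if Qc survives. A null result would not exclude value signals, because ratings may capture internal value better than your model does. Asking for ratings might also alter what VMPFC computes.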